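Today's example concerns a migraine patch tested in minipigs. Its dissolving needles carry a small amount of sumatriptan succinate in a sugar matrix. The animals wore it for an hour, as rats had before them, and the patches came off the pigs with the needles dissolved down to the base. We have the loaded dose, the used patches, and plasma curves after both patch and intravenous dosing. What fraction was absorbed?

Compare exposure per unit dose by the two routes. The absorbed fraction is F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC means the area under the plasma concentration curve.

Should borrowing the hour from rats bother us? It would if the tips were mostly poorly soluble drug. Those can take days to hydrate and separate in a living minipig, even after dissolving readily on the bench, and early removal carries the dose away. You would then have to compare wear times in live animals. Here, however, we have a soluble salt in sugar, and the needles had already dissolved on the pigs themselves. The hour stands, and we can do the ordinary calculation.

First, plot each animal's concentrations against the actual sampling times, and integrate from application to the last measurable point using the trapezoidal rule.

Second, fit the terminal decline on a natural logarithmic scale to obtain its rate constant. Divide the last concentration by that constant and add the result to your area. If this tail exceeds about a fifth of the total, flag the estimate as uncertain.

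Third, treat the intravenous curves in the same way and apply our formula, pairing the curves within an animal where you can. We are assuming that clearance is the same for both doses. Multiply F by the load to get the amount absorbed.

Fourth, assay the used patches. Load minus residual is the most that could have entered the animal, since some drug may have stayed on the surface. Your absorbed amount should fall at or below it, within experimental error.

Finally, report the individual values, their mean and their spread. Expect concentrations to fall within hours, because this is a short-lived drug in a patch designed for quick relief.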